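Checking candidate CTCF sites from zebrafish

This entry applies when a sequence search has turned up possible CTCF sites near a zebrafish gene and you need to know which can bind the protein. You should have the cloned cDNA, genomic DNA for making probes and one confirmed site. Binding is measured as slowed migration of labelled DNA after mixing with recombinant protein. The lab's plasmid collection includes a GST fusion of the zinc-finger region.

1. Prepare full-length protein as well as the stock fusion. With Drosophila CTCF, the isolated eleven fingers can miss sites that the entire protein binds, making a fingers-only negative inconclusive. This does not establish that vertebrate fingers fail too, but it is good reason to compare both forms before discarding candidates.

2. Attempt the complete GST fusion in E. coli. The fly version can be made in active form there, so size alone is no reason to truncate. Inspect the purified product for breakdown, and induce at a lower temperature if necessary.

3. Equalise the constructs by molarity, so that dose does not masquerade as a difference in binding. Calculate each fusion's mass from its own sequence, then divide nanograms by kDa to get picomoles. Begin with 0.2 µg of the longer protein and the molar equivalent of the shorter.

4. Combine each with a labelled 150–250 bp probe for 15 minutes at room temperature. Use PBS at pH 7.4 plus 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Zinc supports finger folding, and the polymer absorbs nonspecific binding. These conditions suit the fly protein and may need adjustment.

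5. Resolve the reactions at 4°C on 3.5% native polyacrylamide in TAE, allowing three hours at 12 V/cm. The open gel admits bulky complexes. The smaller construct may also reveal singly and doubly occupied probes as distinct bands.

6. Run the confirmed site to demonstrate activity, GST alone to exclude binding by the tag, and an unrelated probe to expose indiscriminate binding.

7. Base exclusions on the full-length protein, requiring no shift over a concentration range that shifts the confirmed site. Given clean controls, binding by that form alone is a positive. Disrupt the motif if specificity is uncertain.

8. Follow up with chromatin immunoprecipitation, because binding to naked DNA does not prove occupancy in fish tissue.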